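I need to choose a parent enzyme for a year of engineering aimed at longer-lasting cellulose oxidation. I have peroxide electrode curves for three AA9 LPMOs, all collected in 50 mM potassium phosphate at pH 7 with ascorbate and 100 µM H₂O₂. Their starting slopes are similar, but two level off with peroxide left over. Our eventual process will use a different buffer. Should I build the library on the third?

Your lifetime ranking comes entirely from phosphate, which can hasten inactivation and slow copper reduction about tenfold in some LPMOs while sparing initial slopes. The ranking could change elsewhere.

Repeat all three in phosphate, MOPS and your process buffer at matched pH and temperature. Record initial rate and total turnover separately. At each plateau with peroxide remaining, add fresh enzyme; renewed consumption indicates inactivation. Vary ascorbate from 25 to 800 µM, since a buffer gap widening at low concentrations suggests limiting re-reduction. Choose the parent by its performance in the process buffer.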